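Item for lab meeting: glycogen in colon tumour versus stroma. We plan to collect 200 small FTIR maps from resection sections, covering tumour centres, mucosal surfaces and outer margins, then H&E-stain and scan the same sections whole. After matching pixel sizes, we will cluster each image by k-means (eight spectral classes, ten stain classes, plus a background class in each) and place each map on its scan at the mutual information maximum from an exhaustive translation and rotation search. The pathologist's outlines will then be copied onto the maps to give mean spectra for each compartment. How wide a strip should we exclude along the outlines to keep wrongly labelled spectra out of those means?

An exclusion strip works if an outline is nearly in the right place. Infrared blur at the glycogen bands is on the order of ten micrometres, depending on the optics, and staining the same section should add only modest distortion. A few pixels could plausibly cover both, along with the pathologist's drawing error. First, though, I need each map to land on the correct piece of tissue.

The unequal class counts do not bother me, since mutual information needs no one-to-one correspondence. An exhaustive search also avoids getting trapped at a local maximum. But it cannot ensure that the global maximum is the true position. Each small map supplies a joint histogram of 99 cells from spatially correlated pixels, and is tried against an enormous number of placements in a section full of repeating glands. Some wrong placements may score very well by chance.

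The background class adds a systematic problem. At mucosal surfaces and outer margins, matching tissue to tissue and empty space to empty space earns a substantial score along almost any similarly shaped edge. Even an interior map can benefit from laying one of its classes over blank slide. Masking background would reduce that effect, but leave the ambiguity among glands and within uniform tumour centres.

A false match could be millimetres away. Its copied labels would then be wrong throughout the map, mixing tumour with stroma and probably diluting any glycogen difference. Collecting 200 maps would not remove that bias.

No strip width protects against this risk of wholesale misplacement, so I will propose changing the registration first. We should record stage coordinates against slide landmarks and restrict each search to that neighbourhood, then inspect each overlay using features independent of glycogen before copying labels. The residual landmark errors in those verified overlays can then set the strip width.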